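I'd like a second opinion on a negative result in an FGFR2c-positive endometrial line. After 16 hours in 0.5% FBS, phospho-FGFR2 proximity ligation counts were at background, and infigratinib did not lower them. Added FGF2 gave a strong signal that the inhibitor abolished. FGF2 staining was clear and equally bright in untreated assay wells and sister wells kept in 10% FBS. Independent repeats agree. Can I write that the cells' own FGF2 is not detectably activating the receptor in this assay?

Most people would compare vehicle with inhibitor, confirm that the positive control worked, and report the negative. That is the right course here.

This reading goes wrong when overnight starvation lowers the cells' own FGF2. The basal signal then disappears for lack of ligand, although added FGF2 still works, and the test belongs in 10% serum. Evidence for that effect is narrow and findings differ among labs and cell types, so each line needs its ligand checked in both media. Your sister wells provide that check. FGF2 was preserved, which leaves low serum a useful condition with less background.

Go ahead with the data you have. Divide puncta by nuclei for each well, summarize by independent experiment, and plot vehicle, inhibitor, FGF2, and FGF2 plus inhibitor together. Show your background controls and put the paired FGF2 images beside the graph. State that the cells contain FGF2 and have a responsive receptor, but show no detectable basal FGFR2 phosphorylation after 16 hours in 0.5% FBS.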